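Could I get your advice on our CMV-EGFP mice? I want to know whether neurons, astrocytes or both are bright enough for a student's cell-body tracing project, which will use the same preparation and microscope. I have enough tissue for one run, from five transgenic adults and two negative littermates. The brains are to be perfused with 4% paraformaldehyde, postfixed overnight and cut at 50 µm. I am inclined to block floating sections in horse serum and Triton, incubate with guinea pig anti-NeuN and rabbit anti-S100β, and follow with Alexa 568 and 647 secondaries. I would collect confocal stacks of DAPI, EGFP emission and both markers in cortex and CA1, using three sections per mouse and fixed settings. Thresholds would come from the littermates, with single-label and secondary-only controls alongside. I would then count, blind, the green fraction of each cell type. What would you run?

Your preparation suits the question, because it measures the native fluorescence the student will actually have. CMV expression can be patchy or silenced in adult brain, and fixation can dim EGFP, so one or both cell types may be dark. That would still be a useful answer. Anti-GFP staining could reveal weak expression, but it would say little about brightness in the student's sections.

The usual imaging problems are also covered. Negative littermates account for autofluorescence, and your single-label and secondary-only controls should expose bleed-through and nonspecific staining. NeuN and S100β both mark cell bodies, which is what you need. S100β includes some oligodendrocyte-lineage cells, though probably too few in cortex and CA1 gray matter to change your recommendation. Five transgenic animals should reveal any large variation between mice.

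What the count leaves open is whether a green cell has a visible edge. Your threshold asks whether it is brighter than tissue without EGFP, whereas the student needs to distinguish it from its surroundings in a transgenic brain. If processes fill the neuropil with fluorescence, or neighboring CA1 pyramidal cells are equally bright, nearly every soma could pass while few could be outlined. You might overlook this while scoring, because the marker channels would supply the boundaries. I can't tell how likely that is in your line, and sparse expression would largely remove the concern.

I would run the staining and imaging exactly as you propose, then add a short check on the same stacks. Have the student outline about twenty randomly chosen green cells of each type per mouse, where available, with only EGFP displayed, and compare those outlines with the markers afterward. Recommend whichever cell type is both reliably green and traceable that way.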